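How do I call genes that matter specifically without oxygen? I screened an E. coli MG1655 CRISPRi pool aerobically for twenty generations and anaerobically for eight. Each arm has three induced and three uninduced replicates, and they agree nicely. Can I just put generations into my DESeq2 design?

That works if aerobic versus anaerobic log2 fold changes form a line of slope 2.5. Curvature creates false interactions that replicates faithfully repeat. To remove it, compute each strain's doublings: n = generations + log2((induced CPM + 0.5)/b), with b its mean uninduced counts per million (CPM). Normalize all induced columns jointly using cyclic LOESS. Back-transform with b × 2^(corrected n − generations), rescale to original totals and round. Then test ~ condition * exposure, replacing generations with an induction indicator if the slope is now about one. Evidence for this fix is thin, so confirm hits in monoculture.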